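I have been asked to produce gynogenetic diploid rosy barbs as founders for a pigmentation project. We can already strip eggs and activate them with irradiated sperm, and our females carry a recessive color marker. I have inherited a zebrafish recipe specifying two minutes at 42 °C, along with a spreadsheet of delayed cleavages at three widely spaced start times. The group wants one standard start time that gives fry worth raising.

The spreadsheet tempts me to take the time with the most stalls. But a stall only suggests that the genome doubled, and an embryo can double and still be badly damaged. In zebrafish, health depends on the stage heated. Tolerance peaks for roughly two minutes between pronuclear fusion and first prophase, around 18 minutes at 28 °C. That rests on limited evidence and is untested in barbs, so I will treat the stage as a candidate and find its timing myself.

First, I will fertilize in vitro and hold everything at one constant temperature. A mesh-bottomed tube will let me start and stop heating sharply. The heat dose may also need adjusting for this species.

Second, I will fix unheated eggs every two minutes through first cleavage and stain DNA, α-tubulin and γ-tubulin. I need to see when fusion is finishing but mitosis has not begun.

Third, and most important, I will shock siblings at two-minute intervals around that moment, include the inherited times, and repeat over several clutches. A curve drawn through three distant points could hide so narrow a peak.

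Fourth, as controls pass through their first two cleavages, I will collect embryos running one division behind. I will keep both one-cell and two-cell stalls, since either can develop normally in zebrafish, and discard any with irregular furrows or acellular patches.

Fifth, I will score morphology at one day, then swim bladders once normally fertilized controls have inflated theirs.

Sixth, I will record every denominator. Yield per egg is (clean stalls/treated) × (normal/clean stalls) × (inflated/normal). Healthier selected embryos need not mean more fry overall.

Finally, I will compare chromosome spreads with those of ordinary diploid barbs and check that the father's dominant color is absent. I will recommend whichever time reliably gives the most healthy, verified fry, and track adult survival separately.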